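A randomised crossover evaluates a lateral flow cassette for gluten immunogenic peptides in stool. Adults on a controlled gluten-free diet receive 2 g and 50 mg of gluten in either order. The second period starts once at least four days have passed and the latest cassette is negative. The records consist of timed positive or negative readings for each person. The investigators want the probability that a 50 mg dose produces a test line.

Start with how a line arises. Peptides from a gram dose leave intermittently, perhaps through gut retention or uneven distribution in stool. They can reappear after several blank days, a week or more after ingestion, in amounts like those from 50 mg. A negative cassette therefore does not eliminate the earlier dose as a source.

Let p be the probability that 50 mg produces a line during its window, and c the probability that the earlier 2 g does. A person stays negative only if neither does. Assuming independence, observed positivity q satisfies

1 − q = (1 − p)(1 − c).

Hence q = p + (1 − p)c, and p = (q − c)/(1 − c).

If p were 0.5 and c were 0.2, q would be 0.6. The new dose would be the likelier source, yet no individual line would prove it. The procedure follows.

1. Minimise c by giving 50 mg first and allowing about four days. After gram doses or unrestricted eating, require over a week plus negative stools. Fourteen days is a cautious, untested allowance.

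2. Reduce sampling misses by homogenising every stool and running at least two aliquots. Parallel urine tests help reveal fresh intake but can miss small amounts.

3. Time each line from all earlier doses, provisionally allowing 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g. Evidence is sparse and less sensitive cassettes may have different windows, so check with single doses.

4. Assign only lines fitting one window. A dose supported solely by lines in an overlap is "indeterminate, possible carryover", since delayed excretion remains possible.

5. Calculate detection with those cases as positive, then as negative. A sequence in which everyone's windows overlap cannot isolate its second dose.

6. Measure c in people given only 2 g, with the same cassette, schedule and negative-test requirement, and solve for p.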